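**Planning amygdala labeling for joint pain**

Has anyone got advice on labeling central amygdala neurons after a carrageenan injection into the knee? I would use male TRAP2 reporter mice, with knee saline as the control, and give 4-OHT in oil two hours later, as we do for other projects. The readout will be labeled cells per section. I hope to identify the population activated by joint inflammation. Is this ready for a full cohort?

**Best answer**

Settle the delay with a small pilot first. The control injection can itself add permanent labeling in this nucleus. In male TRAP1 mice, hind paw saline does so when 4-OHT follows at two hours. With a five-hour wait, saline is near baseline and formalin still labels well above it. Dosing near peak Fos could therefore fill your population with cells that respond to any injection.

You have a different line, site and stimulus, and oil changes how quickly 4-OHT becomes available, so test the timing in your own preparation.

1. Assign a few mice each to saline and carrageenan at two hours, and to saline and carrageenan at five hours.
2. Add a group that gets only 4-OHT in the same oil, to define the baseline.
3. Count matched sections and calculate one value per mouse.
4. At each delay, ask whether saline is at baseline and whether carrageenan exceeds it.

If saline stays high throughout, review the knee injection procedure or extend the delay. If two hours satisfies both conditions, keep it. If only five hours does, run the full cohort at five.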